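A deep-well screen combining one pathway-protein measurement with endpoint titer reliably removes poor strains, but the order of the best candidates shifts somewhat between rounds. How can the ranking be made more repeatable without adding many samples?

Move replication to the top candidates and rank them on their average across independent runs. Some shuffling is expected, because the best strains often differ by less than the assay noise.

1. Screen everything once, then retest the best eight to twelve in three or four wells each, from separate colonies and split over two days. Dropping replicates of poor strains pays for this.
2. Put the same reference strain in three or four wells per plate and express titers relative to it, which corrects much of the plate and day variation.
3. Randomize positions between rounds, and keep finalists out of edge wells if evaporation is noticeable.
4. Standardize preculture age, starting OD, fill volume, seal and harvest time, since small differences in growth and oxygen transfer can reorder close strains.
5. Rank on titer and use the protein measurement as a check on expression. Dividing one noisy measurement by another usually makes the ranking worse. If production continues after growth, try taking that one protein sample in early stationary phase, since strains that look alike earlier can diverge by then. This may not hold for your strains, so check on the finalists that it tracks titer better.

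Use the reference wells to estimate what you can resolve. With a 10% coefficient of variation and four replicates, differences below roughly 15 to 20% are best treated as ties.

If the leaders remain tied, take three to five into flasks or small bioreactors. Add one earlier time point there, since endpoint titer hides rate differences once substrate is exhausted.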